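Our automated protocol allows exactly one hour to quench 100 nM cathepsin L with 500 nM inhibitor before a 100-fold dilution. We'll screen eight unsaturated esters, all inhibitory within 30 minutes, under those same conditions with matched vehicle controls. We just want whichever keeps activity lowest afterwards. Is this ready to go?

**Best answer:** A single cutoff lumps the slow with the incapable. Cancer lines that seem resistant to an MTAP enzyme inhibitor on day six, for example, can respond by day twelve. Your esters could behave similarly, inhibiting promptly but taking hours to become irreversible. To call one reversible, you would need to compare 1- and 12-hour preincubations against equally aged controls.

But the confusion matters only if you care what happens eventually, and your hour is fixed by the job. An ester that needs all night is as useless to you as one that never inactivates. Run the screen as planned, and report activity remaining after one hour's preincubation and dilution.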